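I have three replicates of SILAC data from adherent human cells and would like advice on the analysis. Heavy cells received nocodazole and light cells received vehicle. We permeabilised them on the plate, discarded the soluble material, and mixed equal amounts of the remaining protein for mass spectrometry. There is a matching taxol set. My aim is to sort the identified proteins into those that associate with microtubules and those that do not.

Most people would first keep whatever falls with nocodazole and call the rest non-binders. That would probably misclassify dynein, a microtubule motor. The material on the plate includes nuclei, which also respond to the drug. As tubulin drops, dynein accumulates on the nuclear envelope, and its total in the residue climbs along with dynactin, BICD2 and LIS1. Each ratio therefore sums gains and losses over everything retained.

Calculate normalised log2(nocodazole/vehicle) ratios across replicates, and verify depletion of tubulin and EML4. Rank from most depleted, test sliding windows of ten proteins for enrichment of microtubule annotation, and cut where enrichment is absent for ten consecutive windows. Do not demand a taxol increase, since taxol displaces MAP4 and EB3.

Next, make a second list of proteins that rise, treating them as possible relocations, especially when subunits of one complex agree. Leave unchanged proteins unclassified.

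Image candidates from both lists with and without drug, before and after permeabilisation. The destination of dynein's partners is partly inferred, so look for nuclear rim staining yourself.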